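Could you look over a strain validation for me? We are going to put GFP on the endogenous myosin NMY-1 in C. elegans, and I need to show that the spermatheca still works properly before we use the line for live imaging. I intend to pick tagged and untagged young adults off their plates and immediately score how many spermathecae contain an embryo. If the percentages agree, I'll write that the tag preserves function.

That sentence would claim normal function when you had shown only normal occupancy in crawling worms. The two can differ: gpb-2 RNAi leaves occupancy looking normal, yet about one transit in two fails in immobilized animals. Body wall contractions may help a feeble spermatheca empty, or mounting may tip it into failure. Your tag could well be harmless, but check it on the slide, where you will be using it.

Keep the count, and reserve age-matched siblings from the same plates for movies. Mount tagged and untagged young adults identically on 5% agarose with 0.05 µm polystyrene beads. Use transmitted light for both, and capture one of the first three ovulations at one frame per second, stopping at exit or 30 minutes. Begin with five to ten movies per strain, which will reveal only a large defect. Add gpb-2 RNAi and empty vector to check the setup.

Compare the fractions of failed transits and report them beside the counts. If the tagged line fails more often, call it defective under immobilization and try another tag position. If it matches the untagged line in both assays, go ahead with it.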